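An electrophysiologist naturally assumes that a real proton current will be sizeable and will reverse direction near the predicted voltage. In certain small immune cells from mouse tumours, however, the current is so tiny that electrical leak shifts its apparent reversal. The customary acceptance criteria would probably reject many valid recordings.

A standard built on strong examples removes weak ones selectively, and whatever passes then misrepresents the population. Consider a worked case from genomics.

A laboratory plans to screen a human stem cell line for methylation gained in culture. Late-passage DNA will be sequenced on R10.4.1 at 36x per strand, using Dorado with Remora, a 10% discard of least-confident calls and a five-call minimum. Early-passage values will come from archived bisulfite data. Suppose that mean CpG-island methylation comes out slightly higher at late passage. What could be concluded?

Only one of these averages has passed through the confidence criterion. Like the cells with tiny currents, some CpGs probably give an unconvincing signal on nearly every attempt. The analogy cannot say which, but in this pipeline they appear to be mostly unmethylated. Their removal could raise the mean with no change in the cells, so a gain has not been shown.

Discarding a tenth of calls can put about a tenth of island sites below the minimum at 36x, a loss that mean coverage conceals. The laboratory should fix its threshold genome-wide and count, within islands and GC-content bins, the sites that reach five calls before filtering but not after. It should look up those sites in the bisulfite data to see whether they were disproportionately unmethylated. It can then compare passages over identical sites, ideally by one method, reporting the lost fraction alongside the result.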